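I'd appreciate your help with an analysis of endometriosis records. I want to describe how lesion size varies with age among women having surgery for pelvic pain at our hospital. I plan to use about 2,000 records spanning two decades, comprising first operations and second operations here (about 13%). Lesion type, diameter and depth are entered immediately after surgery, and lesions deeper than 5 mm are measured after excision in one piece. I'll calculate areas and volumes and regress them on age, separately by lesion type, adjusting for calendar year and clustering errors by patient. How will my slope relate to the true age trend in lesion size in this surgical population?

Regression of size on age works best for objects measured consistently and sampled from the population to be described. Reading the slope as growth additionally requires comparable, untreated lesions at every age. Surgical records lack that last property, but the stated aim, describing women who undergo surgery, does not depend on it.

Repeat operations are the most obvious concern, because earlier excision may leave smaller lesions and repeat patients may be older. The effect depends on both the size deficit and how much the repeat share changes with age. As a rough illustration, if that share rose from 5% in the youngest women to 25% in the oldest, and repeat lesions were 30% smaller, mean size would fall by only about 6% across the whole age range. That could matter for a nearly flat slope, but could not hide a substantial trend. Repeat operations also belong to the population being described, so their contribution is part of its true trend. Clustering handles the dependence between records from one woman.

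Area and volume formulas assume regular shapes, whereas endometriotic lesions can be irregular, and excised tissue can contract. Errors in diameter are also magnified when squared or cubed. To create or erase a trend, however, these errors would need to vary appreciably with age within a lesion type, and nothing described suggests that. A constant proportional error would rescale the absolute slope while preserving the relative trend. Immediate recording, measurement of deep lesions in one piece and adjustment for calendar year address the likeliest sources of systematic error.

The slope should therefore be a reasonable estimate of the true age trend for each lesion type in this surgical population, with little attenuation from repeat surgery. Restricting the analysis to first operations will probably give a similar result. It should be reported as the difference in size by age at surgery, since it does not measure growth within individual women.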